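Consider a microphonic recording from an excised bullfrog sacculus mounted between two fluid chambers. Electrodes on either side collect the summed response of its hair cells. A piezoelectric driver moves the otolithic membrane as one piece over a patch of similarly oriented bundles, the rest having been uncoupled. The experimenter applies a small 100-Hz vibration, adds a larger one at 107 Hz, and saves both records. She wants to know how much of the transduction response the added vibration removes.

All the driven bundles move together, so their transduction currents add in phase. Closely spaced stimuli become troublesome in round-window recordings from a mammalian cochlea, where they single out the traveling-wave peak. Currents there largely cancel, leaving a deceptively small difference. This preparation has no traveling wave, and moving the second frequency an octave higher would have no cancellation to avoid.

Keep 107 Hz. Analyze one-second windows, subtract the complex 100-Hz amplitude with both vibrations from that with one, and check the difference against repeat recordings. It directly measures the response removed.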